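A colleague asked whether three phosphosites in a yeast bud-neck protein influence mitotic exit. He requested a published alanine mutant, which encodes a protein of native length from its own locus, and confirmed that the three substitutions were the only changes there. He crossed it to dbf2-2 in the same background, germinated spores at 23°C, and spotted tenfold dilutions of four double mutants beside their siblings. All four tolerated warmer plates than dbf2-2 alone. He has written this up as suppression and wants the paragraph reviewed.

Growth differences in such a cross come from everything that segregates with the allele. If a published mutant also carries an epitope tag, the spores inherit tag and substitutions together, and the combination can shift growth in the opposite direction from the substitutions alone. A tagged wild type cannot exclude this, so such an allele should be rebuilt before crossing.

His allele, however, encodes a protein of native length, and he has verified that the locus carries just the three intended changes. There is no tag to remove. Using the strain as supplied was correct, and reconstruction would add nothing.

The rest of the work is also sound. Germination at a permissive temperature avoided selecting for healthier spores, the dbf2-2 siblings remained temperature-sensitive, and agreement among independent double mutants makes an unlinked modifier less likely.

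I would approve the statement that the substitutions suppress the growth defect of dbf2-2. He should keep the claim about growth, since spots do not measure when cells leave mitosis.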